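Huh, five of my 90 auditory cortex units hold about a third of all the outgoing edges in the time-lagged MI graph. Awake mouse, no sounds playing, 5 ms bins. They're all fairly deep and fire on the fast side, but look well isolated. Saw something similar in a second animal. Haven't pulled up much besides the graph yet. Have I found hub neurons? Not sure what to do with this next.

Probably not, or at least the graph can't tell you yet. My best bet is that these units collect edges because they fire more. More spikes make weak dependencies easier to detect, and raw MI also tends to grow with rate. That would repeat in a second animal, however good the isolation.

The next possibility is that they lead population activity. Spontaneous events in auditory cortex often start in deep layers, so early cells appear to drive everyone else, and arousal and movement add shared fluctuations. They could also be fast-spiking interneurons, which really do contact many neighbours. MI has no sign, so a spike that predicts silence counts as an edge too. That can be inhibition, but unconnected excitatory cells can also be anticorrelated.

Start by plotting out-degree against firing rate for all 90 units. Then thin the five to the median rate and rebuild the graph several times. Thinning weakens real connections too, so compare them with other units at matched spike counts. If they no longer stand out, you have no evidence for hubs beyond rate. Also plot each edge's MI against its correlation at the same lag. If many are negative, recount out-degree with only the positive ones, which are your candidates for excitation.

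The most informative step is to pull up their cross-correlograms in 0.5 ms bins, since 5 ms bins hide synaptic timing. A sharp peak at about 1 to 4 ms suggests excitation, a short-latency trough suggests inhibition, and a broad hump or dip suggests shared activity. Keep a pair with a sharp peak even if it came out negative above, as the wrong lag can flip the sign. Check the waveforms alongside, as a trough-to-peak time under about 0.4 ms would support fast-spiking interneurons. Be wary of dips at zero lag on shared channels, which sorting can create.

Next, retest every edge against surrogates jittered within 10 to 20 ms windows, correcting for multiple comparisons. If the result is ambiguous, fit a coupled GLM with spike history, population rate and any pupil or movement signal.

If the five still have more short-latency targets than units with similar rates and numbers of nearby neighbours, in both animals, you can reasonably call them putative hubs. Showing that they drive the network would then take stimulation.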